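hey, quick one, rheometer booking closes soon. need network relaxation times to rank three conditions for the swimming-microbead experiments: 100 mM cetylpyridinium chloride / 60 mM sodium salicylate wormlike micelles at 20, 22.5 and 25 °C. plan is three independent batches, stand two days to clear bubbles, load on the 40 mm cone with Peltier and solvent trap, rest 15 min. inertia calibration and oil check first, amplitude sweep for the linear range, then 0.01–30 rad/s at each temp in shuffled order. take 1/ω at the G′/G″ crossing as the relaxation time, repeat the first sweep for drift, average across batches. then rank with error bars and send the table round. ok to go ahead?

The main thing to check is whether the crossing lands inside your frequency window. For this composition, I'd roughly expect a plateau modulus of 30 Pa and relaxation times of one to ten seconds, shortening on warming. That puts the crossing around 0.1–1 rad/s, with about a decade or more to spare on each side. These micelles break and recombine much faster than they reptate, so the response should be close to a single Maxwell mode, and 1/ω at the crossing is the time you want.

Instrument inertia could rival the sample's response near 30 rad/s. However, it scales with frequency squared, so it is roughly a thousand times smaller at 1 rad/s, and you are calibrating it anyway. At the slow end, 10% strain should give torques of roughly 0.5–5 µN·m, comfortably measurable on a typical research rheometer. Neither limit threatens the crossing.

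Loading stresses should also have faded, since 15 minutes is around a hundred relaxation times or more, and the thin sample follows the Peltier within minutes. Evaporation has longer to act: one cycle at 0.01 rad/s takes about ten minutes, so each sweep may take around an hour and each batch about half a day of your booking. The solvent trap limits water loss over that period, while the shuffled order and repeated sweep would expose meaningful drift.

Finally, the temperature steps are small, but micelle length and breaking rate are both very sensitive to temperature. I'd expect a change of very roughly 1.5- to 2-fold per step, which should exceed the scatter, particularly as every batch sees all three temperatures.

I'm confident that the risk of a misleading ranking is low. Book the rheometer and go ahead as planned.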